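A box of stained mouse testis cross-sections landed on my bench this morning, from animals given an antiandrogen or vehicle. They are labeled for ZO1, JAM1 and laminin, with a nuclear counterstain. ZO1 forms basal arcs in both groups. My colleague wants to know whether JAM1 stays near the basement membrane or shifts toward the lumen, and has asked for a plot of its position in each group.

A rushed write-up would go wrong if it turned basal arcs into a claim that the junctional network is intact. Sections cut that network edge-on and can hide fragmentation, so questions about continuity need confocal surface views of whole tubules. But I have been asked where JAM1 lies between the basement membrane and the lumen. A cross-section displays exactly that axis, so these slides are the right material and I will measure them as usual.

I will code the slides, choose round tubule profiles to avoid oblique cuts, and match stages between groups as closely as I can. With imaging settings held constant, I will draw radial lines from the laminin signal to the lumen and record JAM1 intensity along them. Expressing distance as a fraction of epithelial height will help me compare tubules, though I will keep the raw distances in case treatment has thinned the epithelium. Then I will average within each mouse, plot the groups, and report whether JAM1 remains basal or extends adluminally.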